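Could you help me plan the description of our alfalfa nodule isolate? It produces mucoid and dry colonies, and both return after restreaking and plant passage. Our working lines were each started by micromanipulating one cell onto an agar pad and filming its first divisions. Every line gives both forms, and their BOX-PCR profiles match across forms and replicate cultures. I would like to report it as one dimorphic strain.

Go ahead with that description. Recurring colony types can conceal two organisms when colonies are founded by clumps that streaking fails to break. Your lines each began as one observed cell and still produce both forms, which excludes that explanation, and the matching fingerprints agree. Detergent dispersal would add nothing here. Photograph both forms, record the medium and incubation conditions, and count how often each gives rise to the other. Complete your usual identification and nodulation tests, and state how the lines were founded, since that supports your interpretation.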